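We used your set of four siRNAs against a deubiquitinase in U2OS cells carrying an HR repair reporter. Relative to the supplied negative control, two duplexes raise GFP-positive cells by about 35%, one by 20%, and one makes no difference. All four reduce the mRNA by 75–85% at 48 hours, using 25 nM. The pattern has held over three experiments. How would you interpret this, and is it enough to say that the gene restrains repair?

Not yet. The result is reproducible and worth following, but four duplexes with similar knockdown should give broadly similar phenotypes, and yours range from nothing to 35%. Repeating the experiment cannot resolve that, because off-target effects repeat too.

My first suspicion is seed-mediated off-target activity, to which HR reporters are very sensitive, particularly through RAD51. That includes the negative control: if it lowers HR by about a quarter, a neutral duplex will appear to raise it by 35%. Alternatively, the effect is real and the fourth duplex masks it with an off-target effect of its own. The duplexes could also differ in protein depletion or isoform coverage.

I would next run all four at 5 and 25 nM alongside reagent alone, two unrelated negative controls and a BRCA2 or RAD51 positive control. If your best duplexes match the mock and new controls, the original baseline was low. If they remain above all of them at 5 nM with knockdown intact, the case is much stronger. Blot for the deubiquitinase and RAD51, and check which transcripts each duplex targets.

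In the same experiment, measure the cell cycle with EdU and DNA staining, since a larger S/G2 fraction could explain an increase this size. If you transfect I-SceI, include a red fluorescent marker and score GFP within that population to account for delivery.

The deciding test is rescue. An siRNA-resistant cDNA expressed near endogenous levels should return HR to baseline, and a catalytically dead version will tell you whether enzyme activity matters. If expression is difficult to control, use CRISPRi or pooled knockouts with two or three guides. RAD51 foci in S/G2 cells after irradiation would add evidence independent of the reporter.

For now, you can say that three of four siRNAs modestly increased HR reporter activity relative to one control. Even after rescue, I would claim that the gene limits HR specifically, since it may shift pathway choice without changing total repair.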